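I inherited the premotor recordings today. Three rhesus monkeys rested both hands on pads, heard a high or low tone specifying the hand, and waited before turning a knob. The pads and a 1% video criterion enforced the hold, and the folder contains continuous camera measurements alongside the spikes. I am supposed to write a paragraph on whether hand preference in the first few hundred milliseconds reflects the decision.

Passing that criterion tells me only that any motion was small. A tiny lift of the cued fingers could still drive neurons and resemble a decision. So I'll first train a linear discriminant on each monkey's accepted trials, predicting the instruction from both hands' cue and delay traces, zeroed before the tone. Held-out accuracy above the shuffled-label range will mark that animal's tuning as possibly movement-related, without proving the cause. Then I'll look for the early preference in any monkey whose traces reveal nothing. That is where my paragraph must find its support.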